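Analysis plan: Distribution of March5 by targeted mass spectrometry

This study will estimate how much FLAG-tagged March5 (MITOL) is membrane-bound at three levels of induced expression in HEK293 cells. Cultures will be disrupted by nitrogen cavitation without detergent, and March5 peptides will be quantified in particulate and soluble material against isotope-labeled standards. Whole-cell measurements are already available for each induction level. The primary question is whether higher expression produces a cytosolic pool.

Soluble peptides alone will not establish such a pool, because substantial March5 can leave mitochondria during fractionation despite spanning the membrane four times. We will therefore disrupt cells in ice-cold buffer containing 10 µM NMS-873, which inhibits the suspected extractor, p97/VCP. After nuclear removal, we will centrifuge at 3,000 × g and then 100,000 × g. The released share will be the final supernatant divided by all three fractions combined, with recovery checked against input. Because the inhibitor's independent effect is unproven, each level will have a vehicle control. Any cytosolic assignment will require intact-cell imaging.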